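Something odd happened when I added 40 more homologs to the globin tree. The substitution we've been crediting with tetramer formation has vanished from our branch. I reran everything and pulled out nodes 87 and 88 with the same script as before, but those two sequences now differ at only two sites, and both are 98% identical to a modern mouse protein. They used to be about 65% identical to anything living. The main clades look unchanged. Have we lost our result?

Probably not. Your script is almost certainly pulling out different nodes, because node numbers are reassigned when you add sequences. Two nearly identical sequences that are 98% identical to mouse are what you would expect from shallow nodes among the rodents, and extra sampling would hardly do that to a deep ancestor.

Open the labeled tree from the new reconstruction run and see where 87 and 88 sit. Then recover your comparison:

- Root both trees on the same outgroup, and define each ancestor as the most recent common ancestor of two named sequences on opposite sides of its split. Put that lookup in the script, using ape's getMRCA or ETE, and read off the reconstruction program's own label.
- Locate your site by its position in a reference globin, since alignment columns may have shifted too.
- Compare the old and new ancestors. They should be largely identical, differing mostly at previously uncertain sites.

If the substitution is still missing, check whether new homologs have split your branch, in which case it may lie on either segment. Then inspect the local alignment and the posterior probabilities at that site. If early-branching descendants lack the residue while separate nested clades carry it, the smaller tree may have merged later, independent gains into one. A real shift would change when you think the substitution arose, and would justify testing the revised ancestors for assembly. Any measurements showing that it causes tetramer formation in the original background still stand.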